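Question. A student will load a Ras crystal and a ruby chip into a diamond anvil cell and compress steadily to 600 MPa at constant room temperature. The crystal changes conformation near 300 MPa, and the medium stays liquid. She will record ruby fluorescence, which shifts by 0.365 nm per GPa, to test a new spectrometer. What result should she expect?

Model answer. An ordered solid is being driven through a structural change without a pause. That can destroy its order, probably by leaving neighbouring molecules in different shapes. Ras crystals treated this way stop diffracting, which is why they are held overnight near 200 MPa before structures are sought above the transition.

For this to spoil a result, however, the signal must depend on the protein lattice. Hers comes from the ruby, which feels the same liquid pressure whether the crystal beside it is ordered or not. She can compress steadily as planned, and should see the line move about 0.22 nm towards longer wavelength.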